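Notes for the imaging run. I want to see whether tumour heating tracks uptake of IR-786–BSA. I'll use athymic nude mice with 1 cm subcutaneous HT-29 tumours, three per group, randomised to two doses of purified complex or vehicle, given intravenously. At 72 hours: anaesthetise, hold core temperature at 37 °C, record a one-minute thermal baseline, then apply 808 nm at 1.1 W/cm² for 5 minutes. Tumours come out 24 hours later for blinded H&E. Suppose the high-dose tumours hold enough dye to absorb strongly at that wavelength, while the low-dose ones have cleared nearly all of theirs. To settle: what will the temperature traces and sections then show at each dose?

Heating depends on how much of the beam is absorbed. A dye-loaded tumour will take up a substantial fraction of the 330 J/cm² delivered, whereas water and haemoglobin absorb weakly at 808 nm and these mice have essentially no skin pigment.

Could the laser alone burn the skin or kill tumour cells and pass for a dye effect? In five minutes, that would need temperatures in the upper 40s or beyond. At 1.1 W/cm², I expect undyed, perfused tissue to warm by roughly 3–6 °C from a surface baseline of about 33–35 °C. A few minutes near 40 °C will not cause necrosis. The vehicle mice also receive the same exposure, so their traces give me this background directly.

The high-dose traces should therefore climb steeply over the first minute or two and then level off, at a rough estimate of 50–60 °C depending on dye content. Their sections should show extensive coagulative necrosis, with shrunken or lost nuclei, eosinophilic cytoplasm and haemorrhage, most complete on the illuminated side. The overlying skin may be injured by heat from the tumour.

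The low-dose traces should rise only a few degrees and lie on or just above the vehicle traces. Their sections should resemble vehicle too, with viable tumour and only the patchy central necrosis usual in HT-29 at this size. Heating and thermal damage will track the dye retained at 72 hours.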